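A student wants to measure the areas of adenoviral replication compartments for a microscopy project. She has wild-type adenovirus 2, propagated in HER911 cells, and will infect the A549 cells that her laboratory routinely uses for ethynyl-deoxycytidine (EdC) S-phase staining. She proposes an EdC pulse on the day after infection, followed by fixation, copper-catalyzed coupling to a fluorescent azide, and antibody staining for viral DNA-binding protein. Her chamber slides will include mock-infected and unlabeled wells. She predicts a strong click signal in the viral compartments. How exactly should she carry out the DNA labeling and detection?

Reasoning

Could viral DNA replicate yet stay dark? EdC must be taken up and converted to a usable nucleotide, and cell lines differ in this. But these A549 cells already label in S phase. Adenovirus draws on the same nucleotide pools, and I expect its polymerase to accept the label. Do the HER911 cells matter? They only supplied the stock, so their metabolism won't affect this pulse.

Could host DNA mimic the compartments? Cellular replication foci will label, but the mock wells show that pattern, and the antibody identifies viral sites. The unlabeled wells reveal azide background. Is the timing right? Yes, viral DNA synthesis is vigorous on the day after infection. I am fairly confident of her prediction, and she should go ahead with the standard method.

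I would infect subconfluent cells at a dose that leaves roughly half positive for DNA-binding protein. At about 22 hours, add 5 µM EdC in warm medium for two hours. Rinse with PBS and fix in 4% formaldehyde for 15 minutes. Wash, permeabilize with 0.5% Triton X-100 for 10 minutes, and rinse with 3% BSA in PBS.

Next, prepare 10 µM fluorescent azide, 1 mM copper sulfate and 5 mM THPTA in PBS. Add fresh sodium ascorbate last, to 10 mM, and apply at once for 30 minutes at room temperature in the dark. Wash three times and block for 30 minutes. Stain with the primary and then the secondary antibody for an hour each, washing after both. Counterstain with DAPI and mount.

Finally, she should collect unsaturated confocal images at fixed settings. She can outline compartments in the antibody channel with one thresholding rule, measure their areas, and use the click signal to confirm DNA synthesis there.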